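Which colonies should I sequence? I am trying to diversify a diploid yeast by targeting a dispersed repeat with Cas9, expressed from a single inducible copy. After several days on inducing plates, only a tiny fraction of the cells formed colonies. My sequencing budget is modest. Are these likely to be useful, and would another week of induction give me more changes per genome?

Sequence some now, and expect roughly three alterations each, excluding aneuploidy. Most will have lost CAS9, but keep them. Cutting probably causes that loss, so a cell picks up a few changes, loses the nuclease and stops changing, while cells that continue cutting mostly die. Another week is therefore unlikely to help. Next time, induce for two to four hours and then switch expression off, which gives a similar yield with most cells alive. These expectations rest on limited evidence, so compare a few pulsed clones with your present colonies.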